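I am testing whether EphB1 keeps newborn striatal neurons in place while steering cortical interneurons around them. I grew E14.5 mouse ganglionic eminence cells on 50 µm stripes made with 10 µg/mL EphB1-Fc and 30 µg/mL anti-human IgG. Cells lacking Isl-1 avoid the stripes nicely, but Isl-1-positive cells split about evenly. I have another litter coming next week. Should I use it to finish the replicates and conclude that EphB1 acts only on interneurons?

Spend that litter on a comparison with 50 µg/mL EphB1-Fc. Your present coating can repel interneurons while leaving striatal neurons mobile, even if it partly lowers their Src phosphorylation. More replicates would only make that even split more precise. With the stronger coating, you can expect striatal cells to gather on the stripes while interneurons continue to avoid them.

1. Precluster 50 µg/mL EphB1-Fc with 80 µg/mL fluorescent anti-human IgG as your main condition. Repeat your existing mixture in parallel.
2. Set up two Fc-only controls, each reproducing the molarity and antibody concentration of one mixture.
3. Incubate the stripes at 37°C for 30 minutes and add the laminin and poly-L-lysine overlay. Plate approximately 750 cells/mm² and allow two days before fixing.
4. Keep separate soma counts for Isl-1-positive and Isl-1-negative cells. Normalize to stripe area, then compute D_on/(D_on + D_off). Continue with the dose that moves the populations to opposite sides of 0.5 without shifting the controls.
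5. If striatal cells still sit at 0.5, stain for phospho-Src at tyrosine 418. A weaker signal on the stripes suggests that they sense EphB1 and warrants more protein.
6. If they accumulate, test motility, since your hypothesis concerns arrest and they might instead be attracted or more adherent. Use live imaging, or give explants 5 µg/mL soluble EphB1-Fc and measure migration by cell type. Look for striatal distances shortened by about a third, which total outgrowth can hide.
7. For a pathway check, add a Src activator at 5 µM, which should remove the accumulation. Do not rely on PP2 alone, because at 5 µM it can make both populations favor low-dose stripes.

The evidence for these amounts is limited, and the two recipes also differ in antibody ratio. If you need the threshold, titrate your own lot at a fixed ratio.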